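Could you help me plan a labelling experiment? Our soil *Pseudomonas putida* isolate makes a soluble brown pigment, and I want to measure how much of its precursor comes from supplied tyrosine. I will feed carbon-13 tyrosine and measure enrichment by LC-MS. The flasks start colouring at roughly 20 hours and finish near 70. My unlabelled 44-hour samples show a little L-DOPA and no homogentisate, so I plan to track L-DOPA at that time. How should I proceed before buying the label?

Settle the precursor's identity first, or you could measure enrichment in a compound unrelated to your pigment. Your samples were taken about a day after colour appeared. Homogentisate can drop to traces within half that time, even though browning carries on. L-DOPA can also turn up in cultures that never make pigment.

Run unlabelled flasks again and draw samples at 8, 14, 20, 26 and 32 hours. Above all, take one whenever you first notice colour, even if that falls off schedule. The expectation of a peak there comes largely from one *Aeromonas* strain, so your series needs to establish it for this isolate.

Clear the cells straight away, mix each mL of supernatant with 100 µL of glacial acetic acid, centrifuge once more and keep it at −20°C. In negative-ion mode, look for m/z 167 for homogentisate and 196 for L-DOPA, alongside standards.

If homogentisate appears, test its link to the pigment by deleting and complementing *hppD*. Then buy the label and harvest each labelled flask at its own first colour, allowing for the heavier ions.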